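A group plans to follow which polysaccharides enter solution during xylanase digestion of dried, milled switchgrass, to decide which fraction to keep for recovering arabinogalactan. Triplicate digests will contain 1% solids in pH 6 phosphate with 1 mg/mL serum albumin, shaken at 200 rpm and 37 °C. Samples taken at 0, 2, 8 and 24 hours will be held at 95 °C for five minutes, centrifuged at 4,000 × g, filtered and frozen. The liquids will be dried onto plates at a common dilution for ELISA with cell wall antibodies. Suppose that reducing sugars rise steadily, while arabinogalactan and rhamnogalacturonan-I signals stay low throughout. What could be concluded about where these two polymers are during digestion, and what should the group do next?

The obvious reading is that xylan is digested while both polymers stay in the solids. Rising reducing sugars support digestion, but say little about these two polymers. To give an ELISA signal, a dissolved polymer must also survive sample preparation, stick to the plate and retain its epitope.

Centrifugation at 4,000 × g will not sediment dissolved polysaccharides, and five minutes of heating is unlikely to destroy all their epitopes. However, your samples are heated with albumin before clarification. Albumin can aggregate at 95 °C and might carry released polymers into the pellet or onto the filter. Finding them in that heated pellet would therefore not prove that they had been insoluble.

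Albumin that stays dissolved poses another risk. It is a blocking agent, and at 1 mg/mL in the digest it could outcompete scarce polysaccharides for the plate. A common dilution leaves their proportions unchanged. Small pectic fragments may also coat poorly, and side activities in the xylanase could remove epitopes. Each of these could give consistently low readings in all three replicates.

True retention remains plausible, particularly for rhamnogalacturonan-I, although grasses contain little of it to detect. Much arabinogalactan protein is water-soluble, however, so some could well be in the liquid from the start.

You could therefore conclude only that little antigen was detected in the processed liquids. The location of both polymers during digestion remains unknown, and I am confident that discarding either fraction would be premature.

Keep both, and repeat the digest without albumin, separating liquid from solids before heating. Assay the liquid alongside extracts of the residue. As precautions, carry a known spike of each polymer through the old and new procedures, and check both fractions for galactose, rhamnose and galacturonic acid after hydrolysis, which requires no plate binding. I tentatively expect more dissolved arabinogalactan than the first ELISA suggested.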